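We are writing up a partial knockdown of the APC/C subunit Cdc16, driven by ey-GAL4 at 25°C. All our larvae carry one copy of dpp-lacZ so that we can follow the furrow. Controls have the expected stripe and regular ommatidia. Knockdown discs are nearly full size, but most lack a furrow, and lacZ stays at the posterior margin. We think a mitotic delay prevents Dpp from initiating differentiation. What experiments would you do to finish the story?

First find out whether initiation still fails without dpp-lacZ. This reporter can leave controls normal yet turn a knockdown's sluggish furrow into an absent one, and your design cannot reveal that. The frequency and mechanism of such effects are unsettled, so test your own stocks.

1. Generate ey-GAL4 alone, with dpp-lacZ, with RNAi, and with both. Keep all at 25°C and use siblings where possible. Check what regulatory DNA the reporter duplicates and whether its insertion disrupts a gene.

2. Use Elav and tissue morphology to record furrow frequency, eye field area, and Elav-positive area divided by eye field area.

3. Compare each knockdown with its matching control. If the RNAi effect differs between the two pairs, the reporter chromosome is acting as a modifier. This comparison matters most, because it could change your paper's central claim.

4. Name the defect from reporter-free discs. Photoreceptors at the posterior midline demonstrate initiation, while trailing edges suggest poor reinitiation along the lateral margins. A milder knockdown at 18°C may make this clearer.

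5. Stain reporter-free discs for phospho-Mad. If Dpp activity is unchanged, look at Wingless, which opposes it, and put any Wingless reporter through the same comparison.

6. Test the mitotic explanation directly. Ask whether disc size and mitotic counts track severity, and whether blocking apoptosis with P35 helps. If Wingless is implicated, co-deplete its modulator Nek2 and see whether differentiation recovers while mitotic counts stay abnormal. Any separation from growth may apply only to partial depletion, since stronger knockdown can shrink the eye.

7. Confirm the reporter-free phenotype with an independent hairpin and an RNAi-resistant rescue transgene.

If the knockdown is equally severe either way and still has room to worsen, you can keep using dpp-lacZ under those conditions. If both versions almost entirely lack furrows, weaken the knockdown and compare again.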